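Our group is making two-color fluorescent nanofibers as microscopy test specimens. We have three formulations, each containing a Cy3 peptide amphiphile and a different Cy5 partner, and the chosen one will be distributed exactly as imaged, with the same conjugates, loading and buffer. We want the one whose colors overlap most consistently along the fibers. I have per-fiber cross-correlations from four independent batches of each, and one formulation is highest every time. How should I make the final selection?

You can select directly from those correlations. Dye assignment becomes a source of bias when labeled fibers stand in for unlabeled ones, because attaching Cy3 or Cy5 can change how monomers mix. In that situation, you would image both assignments and rely on label-free measurements for the ranking. Here, the fibers you measured are the very material you will distribute. Whatever the dyes do to assembly is part of the product, and reversing them would test a different product.

Calculate zero-shift normalized cross-correlation with the same background subtraction and fiber selection rules throughout. Confirm that the channels are registered, that pixels are not saturated, and that bleed-through is negligible. Then summarize each batch and compare formulations using batches as the replicates. Look at the spread as well as the mean, since a test specimen should contain few poorly overlapping fibers.

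If your leading formulation also has an acceptably narrow spread, choose it. State the result as color overlap for those conjugates at that loading and in that buffer.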